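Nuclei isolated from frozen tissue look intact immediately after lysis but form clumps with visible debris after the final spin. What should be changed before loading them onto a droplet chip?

Most likely, nuclei are rupturing during pelleting or resuspension and leaking sticky DNA.

1. Spin at 300 to 500 g for 5 minutes at 4 °C in a swinging bucket, wash only once or twice, and resuspend gently with wide-bore tips.

2. Use PBS with 1 to 2% BSA and 0.2 U/µL RNase inhibitor for washes and resuspension.

3. If nuclei show blebbing, shorten lysis or halve the detergent, since overlysis can appear late.

4. If debris persists, add an iodixanol or sucrose cushion, or sort on 7-AAD.

Test on spare tissue, inspecting after each spin to locate the damage. Just before loading, pass through a 40 µm strainer and recount. Remake a prep that still clumps, because it can clog the chip.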